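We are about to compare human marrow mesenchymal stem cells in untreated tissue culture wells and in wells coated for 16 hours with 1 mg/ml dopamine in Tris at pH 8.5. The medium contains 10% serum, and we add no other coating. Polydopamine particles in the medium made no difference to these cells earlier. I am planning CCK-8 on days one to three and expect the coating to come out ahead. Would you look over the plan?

I would expect a brief lead, lasting about 12 hours, followed by readings below the control over 24–72 hours. Your plastic already supports growth. Polydopamine adds early attachment but slows division, leaving fewer cells with similar activity each. This depends on contact with the coating, so your particle test does not exclude it. Serum also does not substitute for grafted collagen, which can raise the signal.

1. Add a six-hour reading, or you will probably miss the lead. Seed about 3,000 cells per well in 96-well plates.
2. Subtract matching cell-free blanks and divide coated by uncoated signal at each time. Look for the ratio to pass below one.
3. Estimate cell number from DNA in parallel wells and divide signal by that number. A lower total with the same signal per cell means fewer cells.
4. Confirm slower division with EdU, because a lower reading alone does not establish toxicity.

Findings differ among laboratories, so treat the first run as a pilot of whether the gap appears and how large it is.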